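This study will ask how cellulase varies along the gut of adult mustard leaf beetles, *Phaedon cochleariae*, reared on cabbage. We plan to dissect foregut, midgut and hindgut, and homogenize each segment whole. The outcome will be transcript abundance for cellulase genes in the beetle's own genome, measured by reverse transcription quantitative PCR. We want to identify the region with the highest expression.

Whole segments will be the unit of analysis. They can mislead when the aim is to compare enzyme activity in the material passing through a gut. In oak-fed adult *Odontotaenius disjunctus*, for example, most midgut cellulase activity stays with the wall when the contents are collected, so intact segments and contents rank the regions differently.

Our outcome, however, is the beetle's own messenger RNA. Those transcripts are in the cells of the wall, wherever the resulting protein ends up. Sampling the contents would discard the tissue we need.

We will homogenize each freshly dissected segment in RNA lysis reagent, purify the RNA, remove genomic DNA and reverse-transcribe equal amounts. Each cellulase gene will be amplified with specific primers, alongside controls lacking reverse transcriptase. We will normalize to beetle reference genes that are stable across regions, and compare log expression with segments matched by animal.

For each gene, we will rank the regions by normalized expression in whole segments and report the differences with confidence intervals.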